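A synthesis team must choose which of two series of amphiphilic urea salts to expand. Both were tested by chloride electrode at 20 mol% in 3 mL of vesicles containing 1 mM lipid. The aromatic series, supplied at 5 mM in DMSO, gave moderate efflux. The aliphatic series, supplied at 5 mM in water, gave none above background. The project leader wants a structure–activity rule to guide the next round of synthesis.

1. What would the quick conclusion, "transport requires an aromatic group," get wrong?

It would credit structure with a difference that could come from delivery. Self-associating salts that work from DMSO can appear inactive from plain water, and here the solvent changed along with the series.

2. What should the team measure before choosing?

They should remake the aliphatic stocks at 5 mM in neat DMSO and add both series directly to stirred vesicles from one batch. The aliquot is dose fraction × lipid concentration × sample volume / stock concentration, so 20 mol% takes 120 µL. They should vary that volume as far as matched DMSO blanks permit, fit corrected 270-second efflux to the Hill equation, and base the rule on those potencies.

3. Is the solvent certain to be responsible?

No. Findings vary, and for unknown reasons mostly aqueous stocks can equal DMSO in a pH-gradient assay. The team should compare representatives from water, 95:5 water/ethanol and DMSO under otherwise identical conditions, and record stock solvent and concentration with each potency.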